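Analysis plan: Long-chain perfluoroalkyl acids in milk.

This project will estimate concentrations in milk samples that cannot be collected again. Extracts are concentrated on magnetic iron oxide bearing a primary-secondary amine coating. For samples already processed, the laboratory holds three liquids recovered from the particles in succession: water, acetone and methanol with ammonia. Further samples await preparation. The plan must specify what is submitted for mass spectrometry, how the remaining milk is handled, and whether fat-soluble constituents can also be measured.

Such sets of fractions arise when a cartridge routine is transferred to magnetic particles, with water meant to remove salts, acetone to remove fat, and base to release PFAS. On this coating, however, acetone alone releases most long-chain PFAS. The basic fraction probably contains only what was left, so analysing it would understate contamination.

**We will submit the acetone, packed without fluoropolymers.** Fat-soluble constituents probably accompany the PFAS and will need their own portion of milk or eluate. Where material is insufficient, PFAS will come first.

Support for this choice is limited to particles from a single laboratory, and the contents of consecutive fractions are inferred. We will first process blanks, unspiked milk and spiked milk, adding labelled standards to each fraction only after elution. Standards added earlier would compensate for the losses we need to see. Each fraction's absolute recovery will be 100 × (amount found − unspiked amount) / amount added, corrected for the portion carried forward.

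Unprocessed samples will then be prepared as follows.

1. We will combine 2 g of milk with labelled standards, then extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. After centrifugation, we will freeze the supernatant for one hour at −20 °C and filter off fat and protein.
3. A 1 mL portion will be diluted twentyfold in water and brought to pH 6, keeping the coating positively charged.
4. We will vortex it with 20 mg of particles for ten minutes, then separate them magnetically.
5. Elution will consist of 30 seconds of sonication in 2 mL of acetone.
6. The particle-free eluate will be nearly dried under nitrogen, taken up in 200 µL of methanol, and stored in polypropylene.

Our targets are corrected recoveries of 70–120% and relative standard deviations below 20%. Short-chain PFAS, neutral precursors and other amine sorbents would require their own testing.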